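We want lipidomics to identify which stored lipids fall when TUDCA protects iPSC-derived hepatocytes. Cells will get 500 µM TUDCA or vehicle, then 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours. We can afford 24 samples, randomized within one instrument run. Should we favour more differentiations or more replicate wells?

**Best answer:** Batch effects would normally come first, but one randomized run deals with those. Your allocation, though, assumes there will be protection to describe under a near-maximal load. When the load itself generates most of an outcome, relieving an accompanying stress may barely register.

Here the supplied fat builds large stores without thapsigargin. You risk spending the budget on two equally fatty groups, with no way to tell which lipids the stressor added.

TUDCA's reduction of overall lipid, evident at 0–50 µM palmitate, can be wholly masked at 200 µM. The cause isn't settled, and individual species might behave differently. Before submitting anything, stain a cheap plate at 0, 50, 100 and 200 µM, keeping oleate fixed. Use four conditions per load: fatty acids alone, plus thapsigargin, plus TUDCA, and plus both. Select the lowest load with a clear thapsigargin increment and repeatable rescue, then spend your 24 samples on those four conditions across six differentiations.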